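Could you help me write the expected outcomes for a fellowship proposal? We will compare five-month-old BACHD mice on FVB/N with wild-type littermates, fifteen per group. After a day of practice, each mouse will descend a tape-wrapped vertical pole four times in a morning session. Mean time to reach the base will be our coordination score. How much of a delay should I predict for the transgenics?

Don't commit to a delay, because your transgenics may well reach the base first. From 2 to 12 months, BACHD mice on this background can beat their littermates on both pole and beam, although they slip more on the beam and fall sooner from a rotarod. Your score would then rate the impaired group as better coordinated.

The reason is unsettled. Sliding might shorten the descent, or anxious mutants might make straight for safety while controls explore. They are heavier, but the advantage at 2 months survives correction for weight.

Labs don't all get the same direction, and the fast finishes apply to mice tested at a single age, in the morning, after rotarod, grip testing and a training day. Build your own check into the proposal:

1. Test every mouse on the rotarod as well as the pole. Early falls still signal impairment in fast finishers, and error counts alone can miss it.
2. Record the descents, and have a scorer blind to genotype log duration, pauses, slips, slides and falls.
3. Compare genotypes with two-sided tests. A test only for slowing would overlook a faster finish.
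4. Judge time against the other measures. Quicker descents with extra errors or poor rotarod performance mean that time misleads. Equal times with extra errors mean that it misses the deficit. Slower descents that persist with pauses removed can be read conventionally.
5. If the mutants are quicker, reanalyze without sliding trials and, separately, with paused time deducted. Losing the gap in the first case points to sliding. Losing it in the second shows that controls pause more, without explaining why.

In the proposal, predict a rotarod deficit, state that descent may be faster, and make your use of pole time as an endpoint conditional on this check.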